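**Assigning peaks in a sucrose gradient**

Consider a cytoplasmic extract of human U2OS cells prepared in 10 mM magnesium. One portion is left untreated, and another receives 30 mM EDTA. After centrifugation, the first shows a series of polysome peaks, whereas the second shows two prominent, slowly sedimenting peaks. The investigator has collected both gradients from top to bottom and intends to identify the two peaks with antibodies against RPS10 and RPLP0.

Dissociated subunits must first be identified by their RNA, because magnesium removal releases some ribosomal proteins. Under these conditions RPS10 appears to leave the small subunit virtually entirely and remains near the top of the gradient. RPLP0 divides between the large subunit and a released pool.

Extract RNA from each fraction and locate 18S and 28S rRNA separately in each gradient. Then blot every fraction, including the loading zone, and accept only markers that follow their rRNA. The evidence for RPS10 loss is limited, so confirm its behavior in each cell line and buffer.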